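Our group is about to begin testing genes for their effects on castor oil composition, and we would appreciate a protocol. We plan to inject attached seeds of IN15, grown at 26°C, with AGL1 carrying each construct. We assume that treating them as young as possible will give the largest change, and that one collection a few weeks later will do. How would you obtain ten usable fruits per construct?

Plan around seed survival, because it decides whether you have anything to measure. Seeds injected 20–30 days after pollination nearly all abort within 20 days, for reasons that are unknown. About half of the youngest are still alive at five days, so an early inspection will not warn you properly.

1. Tag flowers when they are pollinated, and schedule injection for about 40 days later. You will still lose half the fruits or slightly more over the next 20 days. Losses drop to between a third and a half with injection at 50 days, but slowing oil synthesis makes that a poorer bet.

2. Divide your target by the survival fraction multiplied by the expression fraction. If 40% survive and 60% of those express, ten usable fruits at day 20 require about 42 injections. Set aside more for earlier collections and for empty-vector controls.

3. Grow each culture to an optical density of 0.2. Spin it down and resuspend it in the same volume of MS medium containing 30 g/L sucrose and 100 µM acetosyringone.

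4. Guide a 0.33 mm needle through the fruit wall into the endosperm, pierce the seed a second time to relieve pressure, and deliver 300 µL. This recipe works, although it has not been shown to beat others.

5. Collect at 5, 10 and 20 days after injection. With the elongase LfKCS under the glycinin promoter, a trace fatty acid can rise severalfold by the first collection and show no increase at the last. Other constructs may differ, but one late collection risks calling an active gene inactive.

6. Verify expression, then compare fatty acids and abortion rates with controls injected and harvested at identical ages.

Book the injections for day 40, and describe a change as lasting through the experiment only when it still exceeds the controls at the final collection.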